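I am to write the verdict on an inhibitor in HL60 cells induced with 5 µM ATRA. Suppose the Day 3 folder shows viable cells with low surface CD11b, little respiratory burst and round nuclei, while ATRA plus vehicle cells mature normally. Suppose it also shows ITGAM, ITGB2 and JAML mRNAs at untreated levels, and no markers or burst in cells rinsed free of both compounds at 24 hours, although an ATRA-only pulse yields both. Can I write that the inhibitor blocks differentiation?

I should first ask whether these cells could merely look uninduced. That happens in HL60 cells given 5 µM ATRA with continuous L-778,123. Surface CD11b, burst and lobulation are all suppressed there, yet granulocytic transcripts rise strongly, and removing both compounds at 24 hours lets markers and burst develop by Day 3.

The folder I am supposing answers that concern. Its transcripts are flat, so there is no sign of a program running behind the low staining. Its rinsed cells also fail to recover. The ordinary reading holds, and I can work through the report as usual.

First, I will state viability, since dying cells would give weak readouts for a different reason.

Second, I will show the ATRA plus vehicle cultures. Their normal maturation establishes that the inducer, cells and assays work.

Third, I will plot surface CD11b on live single cells, the stimulated burst and the nuclear lobe counts against that control, keeping the same gates and scoring rules throughout. Nuclear shape gets its own panel.

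Fourth, I will plot ITGAM, ITGB2 and JAML relative to untreated cells, beside the induction with ATRA plus vehicle. This carries the most weight, because it shows that the failure extends to the mRNAs.

Fifth, I will put the rinsed culture next to the ATRA-only pulse. Since one day of ATRA is enough in that control, early removal of the inducer cannot account for the missing markers and burst.

None of this identifies the protein through which the inhibitor acts, but the verdict does not depend on knowing that. I have no reason to request more cultures or another stain. With that folder, I will write that the inhibitor blocks ATRA-induced granulocytic differentiation of HL60 cells at the dose and schedule used.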